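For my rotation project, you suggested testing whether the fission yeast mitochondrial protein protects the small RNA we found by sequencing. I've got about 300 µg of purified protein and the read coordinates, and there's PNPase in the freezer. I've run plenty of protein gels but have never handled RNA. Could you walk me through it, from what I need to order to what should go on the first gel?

You'll bind the protein to your small RNA, add PNPase, which chews from the 3′ end, and see whether the RNA survives. Start without a 3′ tail, because one can let PNPase get going and push through a bound protein. Some proteins stop it anyway, so check yours with a tailed version too.

Order three HPLC-purified RNAs with 5′ fluorescein and a 3′ hydroxyl, checking the strand against your reads:

- The main substrate is the small RNA itself, ending where most reads end.
- The specificity control is the same with the middle of the putative site scrambled.
- The tailed version is the small RNA plus about 20 nt of downstream sequence.

You'll also need RNase-free water, BSA, tubes and filter tips, murine RNase inhibitor, 15% TBE-urea gels, formamide loading buffer with EDTA, and access to a fluorescence scanner. Wear gloves, stay away from miniprep reagents, which contain RNase A, and freeze the RNA in aliquots in the dark.

For each 20 µL reaction, use 50 nM RNA in 25 mM Tris pH 7.5, 100 mM KCl, 2 mM magnesium chloride, 1 mM DTT and 5 mM phosphate, which PNPase requires. Heat the RNA in water at 90 °C for two minutes and chill before adding buffer.

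Make your first gel a pilot, with untreated RNA, RNA with protein alone, and RNA with threefold PNPase dilutions, all incubated for 20 minutes at 30 °C. Pick the lowest dose that clears the substrate. If protein alone degrades it, purify the protein further.

For the real test, prebind for 20 minutes, then digest. Load untreated RNA, protein without enzyme, enzyme with BSA instead of your protein, enzyme with 0.1, 0.3 and 1 µM protein, and digested scrambled and tailed RNAs, each with and without 1 µM protein. That top dose uses just 1 µg of a 50 kDa protein.

Stop with an equal volume of loading buffer and heat at 90 °C for three minutes. Flush urea from the wells before loading, and avoid xylene cyanol, which can obscure bands.

Compare full-length small RNA with the protein-only lane. Even partial survival means protection if it rises with protein dose and is missing with scrambled RNA. Tailed RNA trimmed to about the small RNA's size also marks the 3′ boundary. If only the small RNA is protected, try yeast Dis3 for mapping later. If everything disappears, try shorter digestions and check binding by gel shift.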